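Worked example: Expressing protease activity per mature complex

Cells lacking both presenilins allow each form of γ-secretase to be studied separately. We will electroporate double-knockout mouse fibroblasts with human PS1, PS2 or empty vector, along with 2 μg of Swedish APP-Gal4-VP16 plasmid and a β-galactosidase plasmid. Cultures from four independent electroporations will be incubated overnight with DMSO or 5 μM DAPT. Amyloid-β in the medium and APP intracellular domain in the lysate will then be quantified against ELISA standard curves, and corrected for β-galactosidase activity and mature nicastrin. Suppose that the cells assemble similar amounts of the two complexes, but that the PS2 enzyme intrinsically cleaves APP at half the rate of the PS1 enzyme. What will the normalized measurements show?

Product reports enzyme activity only if cleavage, rather than substrate delivery, limits its formation. The immediate substrate here is the C-terminal fragment left after APP shedding. If γ-secretase consumed nearly every fragment, a slower enzyme would simply let the pool rise until output again matched supply, and PS1 and PS2 would look alike.

Erasing a twofold difference would require even PS2 to clear most of the supply. That is unlikely with overexpressed APP, whose Swedish mutation favors β-cleavage, and a pool of enzyme capped by the endogenous partner subunits. Fragments should be plentiful, and lysosomal degradation competes for them, so slower cleavage should yield less product. Some compression is possible, and a fragment blot showing a substantial pool without DAPT would be reassuring.

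Correcting for both β-galactosidase and mature nicastrin could count transfection efficiency twice, since both rise with it. With comparable electroporations and similar assembly, however, these factors largely cancel between PS1 and PS2. Empty-vector cells have almost no mature nicastrin, so they should supply a background value without being divided by it.

After background subtraction, PS2 cells should therefore show roughly half as much intracellular domain and amyloid-β per mature complex as PS1 cells. The intracellular domain is the more direct measure, because amyloid-β recovery also depends on trimming and secretion. Empty-vector and DAPT-treated cultures should lie near background for both products.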